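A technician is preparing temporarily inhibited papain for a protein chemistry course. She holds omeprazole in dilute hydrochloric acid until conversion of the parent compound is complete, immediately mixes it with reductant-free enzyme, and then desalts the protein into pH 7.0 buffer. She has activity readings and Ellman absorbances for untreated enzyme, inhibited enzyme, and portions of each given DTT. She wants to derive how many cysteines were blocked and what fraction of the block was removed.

The calculation depends on which bond formed. When omeprazole reacts at neutral pH with no prior acid activation, it can produce cysteine adducts that DTT cannot remove, probably thioethers. Here the drug was converted in acid before it met the enzyme. The later move to pH 7.0 does not change that history, so ordinary disulfide accounting applies.

1. Start with the source of the signal. Each free thiol releases one yellow ion from Ellman's reagent. DTT does this too, so the readings must come from samples that were centrifuged, thoroughly desalted and measured again for protein.

2. Convert absorbance into a count. For an assay in SDS with a 1 cm path, the thiol concentration is the blank-corrected ΔA412 divided by 13,600. Dividing by the molar papain concentration, c, gives n = ΔA412/(13,600 × c).

3. Count the blocked sites. Each mixed disulfide occupies one cysteine. If untreated enzyme has n₀ thiols and inhibited enzyme has n₁, the number blocked per molecule is n₀ − n₁.

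4. Count the released sites. Reduction, for example with 5 mM DTT for 15 minutes, returns one protein thiol for every drug molecule removed. DTT may also expose thiols unrelated to the drug, so subtract any gain in the untreated control from the count for the reduced, inhibited sample. Call the corrected count n₂. The fraction released is (n₂ − n₁)/(n₀ − n₁).

5. Treat activity in the same way. Express each specific activity as a fraction of its matching drug-free control, giving a₁ before DTT and a₂ afterwards. The fraction of lost activity recovered is (a₂ − a₁)/(1 − a₁).

Papain's single free cysteine is its catalytic residue, so the two fractions should roughly agree and rise together as reduction proceeds. She can report them as the extent of disulfide cleavage and use DTT to reactivate the enzyme in class.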